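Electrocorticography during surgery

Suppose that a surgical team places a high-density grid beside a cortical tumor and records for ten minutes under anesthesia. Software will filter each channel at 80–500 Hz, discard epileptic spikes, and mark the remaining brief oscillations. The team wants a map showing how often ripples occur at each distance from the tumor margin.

A detection band does not establish an event's frequency. In macroelectrode recordings of interictal slow-wave sleep, roughly one detection in five peaks below 80 Hz despite sharp filters and spike removal. The proportion under anesthesia may differ, so begin with about 50 accepted events per patient. Deal with line noise, then find each event's spectral peak in the unfiltered signal, searching 60–500 Hz. If almost none fall below 80 Hz, retain the labels. Otherwise, start by mapping events separately as gamma when raw cycles and baseline-corrected spectra confirm a slower rhythm without a distinct faster peak.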